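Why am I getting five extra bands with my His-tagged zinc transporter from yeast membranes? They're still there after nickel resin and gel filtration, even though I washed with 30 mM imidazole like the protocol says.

Most likely they're yeast proteins that bind nickel. A 30 mM wash often leaves them behind, especially when low expression leaves spare resin, and gel filtration separates them poorly from a transporter enlarged by its micelle.

Run an anti-His blot, ideally beside an empty-vector prep, to tell the possibilities apart:

- Bands that are His-negative or also in the control are probably host proteins. Use less resin, around 0.5 mL per few milligrams of target, bind in 20 mM imidazole with 300 to 500 mM NaCl, and wash with ten column volumes each of 40, 60 and 80 mM. Keep detergent throughout and save each wash to see where your protein elutes.
- Smaller bands specific to your construct suggest proteolysis. Work quickly and cold with fresh PMSF, pepstatin and an EDTA-free cocktail, or use a pep4-deficient strain.
- Larger specific bands suggest oligomers or aggregation in SDS. Don't boil the sample, just leave it for 15 minutes at room temperature. If they're fuzzy, test for glycosylation with Endo H.

If host bands persist, cleave the tag and pass the sample back over nickel, or switch to a Twin-Strep tag. Many zinc transporters have histidine-rich loops that bind nickel even after cleavage, so keep 20 to 30 mM imidazole in that pass. Mass spectrometry will identify any survivors.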